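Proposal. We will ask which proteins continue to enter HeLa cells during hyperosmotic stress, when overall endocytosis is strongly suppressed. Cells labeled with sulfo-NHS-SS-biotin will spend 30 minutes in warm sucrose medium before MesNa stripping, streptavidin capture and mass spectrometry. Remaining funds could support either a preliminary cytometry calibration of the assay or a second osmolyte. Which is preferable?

Review. This design shrinks the real signal while leaving a large pool to be chemically silenced. Under those conditions, whatever resists silencing forms a growing share of the result. Surface biotin missed by MesNa could make abundant, immobile proteins appear to be stress-resistant cargo, and a second osmolyte would seem to confirm them.

Fund the calibration. Stripping results are inconsistent across labs, leaving from below 0.1% to about 2%, so measure uptake in sucrose against your own never-warmed, stripped cells. Should the remnant be significant, mask it with 25–50 µg/mL free streptavidin for 30 cold minutes, and wash five times before lysis. Verify that stressed cells stay intact and keep their internal staining. Budget also for an identically processed never-warmed control, to be subtracted at the peptide level.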